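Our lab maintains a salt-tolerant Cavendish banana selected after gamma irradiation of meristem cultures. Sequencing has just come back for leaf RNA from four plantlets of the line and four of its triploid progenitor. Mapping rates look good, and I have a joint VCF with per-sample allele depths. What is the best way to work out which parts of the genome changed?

Irradiation damages meristem cells independently, and later subcultures distribute their descendants among plantlets. Your four samples may consequently hold different deletions in different proportions. A consensus filter could reject the dominant one, and pooled counts could mask it. Some lines are uniform, but you need to check yours.

Take positions heterozygous in all progenitor samples, with more than 10 reads overall and five per allele. Make one allele-loss map per plantlet, skipping poorly covered positions. Flag stretches of adjacent genes that stand out against progenitor-only comparisons, including stretches unique to one map.

Inside them, recover SNPs dropped by cluster filters and check whether the remaining heterozygous fractions move toward 1/2. Count weakened alleles too: expect about (1−f)/(3−f) when a fraction f of cells lacks the allele's only copy.

Next, Sanger-sequence two genomic positions per stretch in several dozen plantlets, including roots, rhizomes and leaves, with progenitor controls. That establishes how widespread each loss is. Confirm deletions by DNA depth. For point markers, do insist on all four plantlets and absence from related cultivars.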